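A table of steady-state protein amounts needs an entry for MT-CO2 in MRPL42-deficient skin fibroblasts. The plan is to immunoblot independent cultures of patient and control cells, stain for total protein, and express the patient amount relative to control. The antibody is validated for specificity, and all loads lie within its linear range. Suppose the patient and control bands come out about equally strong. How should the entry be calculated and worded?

Start from what produces a band. Its measured intensity, I, consists of local background, B, plus signal from bound antibody. With a specific antibody working in its linear range, that signal is proportional to the amount of MT-CO2 in the lane. If L is the amount of lysate protein on the membrane and a is the amount of MT-CO2 per unit of that protein, then

I = B + k × a × L,

where k is a detection factor shared by lanes on the same blot.

1. Subtract the background, which leaves k × a × L.
2. Measure the lane's background-corrected total protein stain, T. Within the stain's linear range, T = c × L, where c is another shared factor.
3. Divide to remove differences in loading: N = (I − B)/T = (k/c) × a.
4. Divide each patient value by the mean control value on that blot. The shared factors cancel, giving R = N(patient)/N(control) = a(patient)/a(control).
5. Summarize R across the independent cultures, with its spread.

R therefore measures relative abundance. It reflects the balance of synthesis and degradation without measuring either, and it contains no term for assembly or catalysis.

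That distinction matters when MT-CO2 is used to speak for all of complex IV. In fibroblasts with partial MRPL42 loss, the band looks normal although COX4 and complex IV activity are low. Anyone asking whether the complex is spared needs a COX4 blot and an enzyme assay.

This entry, however, asks only how much MT-CO2 is present, which is exactly what R supplies. Antibody validation and linear loading already address cross-reaction and saturation, and nothing is being inferred about synthesis, assembly or activity. Ordinary densitometry is sufficient. If R is close to 1 and within the variation among controls, enter the ratio and its spread, and describe steady-state MT-CO2 abundance as unchanged.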